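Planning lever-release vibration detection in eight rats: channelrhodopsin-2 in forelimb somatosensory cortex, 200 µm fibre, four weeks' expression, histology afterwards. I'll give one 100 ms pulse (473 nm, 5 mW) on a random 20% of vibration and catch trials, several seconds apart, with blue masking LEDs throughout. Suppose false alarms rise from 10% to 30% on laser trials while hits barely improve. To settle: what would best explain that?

Let's follow a transduced neuron. It sits through mostly unlit trials, then receives roughly 160 mW/mm² at the fibre tip. It fires within milliseconds alongside its neighbours, adapts and recruits inhibition. With pulses typically tens of seconds apart, its channels largely recover, and 0.5 mJ per pulse leaves little heat. We are probably delivering a fresh burst each time.

Could the rat simply see the flash? Matched blue masking makes that unlikely to triple false alarms, and opsin-free controls would confirm it. Could the burst move the paw? That deserves more weight, because forelimb sensory cortex borders and partly overlaps motor cortex. However, a twitch must actually release the lever, so we should look for stereotyped releases earlier than normal reaction times.

Why would hits barely change? If light independently triggers release on about 22% of otherwise silent trials, false alarms rise from 10% to 30%, while an illustrative 85% hit rate reaches only 88%.

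Our best explanation is that evoked cortical activity is sometimes taken for vibration, adding reports without improving discrimination, while hits have little room to rise. Normal release latencies, with no twitches when we stimulate outside the task, would support that reading over direct motor drive.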